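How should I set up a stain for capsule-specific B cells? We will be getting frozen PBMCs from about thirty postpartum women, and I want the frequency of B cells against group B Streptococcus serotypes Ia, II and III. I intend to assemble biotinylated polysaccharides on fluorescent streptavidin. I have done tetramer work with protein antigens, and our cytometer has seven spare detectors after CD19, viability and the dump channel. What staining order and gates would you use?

Best answer: Spend six of those detectors on probes, and gate each serotype against all the others. With proteins you may be used to accepting anything double-positive. With these sialylated capsules, a substantial set of B cells lights up with more than one serotype, even after a dump channel and dual labelling. Sialic acid receptors called Siglecs, Siglec-9 in particular, are partly responsible. If you inspect one pair of colours at a time, you will count the same cell under several serotypes.

1. Give Ia, II and III two fluorochromes each, with none shared.
2. Thaw the cells, apply Fc block and do your viability and surface stains.
3. Block with 10 µg/mL anti-Siglec-9 (R&D Systems MAB1139-100) in FACS buffer.
4. Stain with the multimers at 2.5 µg/mL for 30 minutes on ice, then wash and acquire.
5. Among live, single, dump-negative B cells, count a cell for a serotype only if it has both of that serotype's colours and none of the other four. This is the step you can least afford to skip.
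6. Divide each count by total B cells, and list the multi-serotype cells separately. The block will reduce them, but expect some to remain.

Before opening the whole collection, take one generous sample and run it with no block, with 10 µg/mL isotype control and with anti-Siglec-9. If the multi-serotype cells decline only with anti-Siglec-9, that supports a role for the receptor in your material. If the isotype does as much, suspect a non-specific antibody effect. No decline could mean other Siglecs, a different source or a block that didn't work.

Compare the single-serotype counts across those tubes too. If they hold steady while the mixed cells fall, blocking is adding little to your gate, although steadiness doesn't prove specificity. Then run all thirty women with the block and the six-colour gate, and repeat the three tubes whenever you change polysaccharide preparation.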